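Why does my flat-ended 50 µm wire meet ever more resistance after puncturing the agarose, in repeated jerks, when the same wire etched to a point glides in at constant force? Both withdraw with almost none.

Most likely the two tips crack the gel differently. A flat end tends to form branched, conical cracks and compress the gel ahead of it. Force builds until the gel cracks again, the wire jumps forward, and loading restarts, giving you the jerks. Penetration falls behind the stage travel, so compression accumulates and the force keeps climbing. The etched point concentrates stress enough to advance one straight crack continuously, so its force stays steady.

The easy withdrawal is the useful clue. If friction along the shaft were causing the rise, you would feel it on the way out too, and the pointed wire would also show force increasing with depth. The resistance is therefore at the tip, though the crack shape is an inference until you see it. Results vary between labs, and even sharp probes can meet rising force, so confirm it in your gel.

To check, film both wires from the side through a flat, clear wall with oblique lighting. Put a little DiI (2 mg/mL in ethanol) at the entry site, which stains cracks but not intact gel, with a lag of a few seconds. Look for cones along the flat wire's track and a jump at each force drop, against a narrow, straight track for the point. Inspect the end for stuck gel before cleaning it, and use a fresh site each time.

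The same film will reveal two less likely contributors. If the wire bows and then springs forward, it is storing energy and exaggerating the jerks, so shorten the free length or add a guide tube. If the rise occurs mainly near the bottom of the dish, the rigid floor is contributing, so repeat in gel twice as deep.

For smooth insertion, keep the etched point or grind a bevel of about 20 degrees. If you need the flat face, remove any cutting burr and make a pilot track with the pointed wire first. When comparing tips, report first puncture force separately from the later rise, and don't assume brain will crack the same way.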